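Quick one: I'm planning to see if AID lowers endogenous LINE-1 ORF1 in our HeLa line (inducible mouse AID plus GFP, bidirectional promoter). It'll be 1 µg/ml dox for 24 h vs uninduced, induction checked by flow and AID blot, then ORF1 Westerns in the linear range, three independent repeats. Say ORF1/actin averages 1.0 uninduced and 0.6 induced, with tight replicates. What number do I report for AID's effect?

Let's start with what else differs between our dishes, since the induced cells also get doxycycline and make GFP. At 1 µg/ml, dox is about 2 µM. That can partly inhibit mitochondrial translation, but ORF1 and actin are made on cytosolic ribosomes, which need far higher concentrations, and the metabolic consequences generally build over days. To explain our result, dox would have to lower ORF1 by 40% relative to actin within one day. A small shift is conceivable, but one that large is unlikely. GFP, at roughly a percent of cell protein or less, is also a small burden, and one that actin would share.

Now we can check whether there is enough time. AID should appear within roughly 4–8 hours, leaving 16–20 hours to act. HeLa cells double about daily, so even perfectly stable ORF1 would dilute to around 0.6 if its synthesis stopped completely. With ordinary turnover or AID-promoted degradation, a more modest effect gets us there. Our drop is therefore feasible, although it may not have reached its plateau. That limits us to a 24-hour claim without making the number wrong.

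Then we have the cells that don't induce. If 90% respond, our bulk 0.6 implies about 0.56 in responders, whereas if only half respond, it implies about 0.2. Flow will tell us where we sit, and a well-induced line needs no correction. Blot saturation is already covered by working in the linear range.

So we report ORF1/actin at 0.6 times the uninduced level, a 40% reduction after 24 hours of AID induction, with the interval from the three repeats and the GFP-positive percentage alongside. A GFP-only line given the same dox would firm up the attribution, but we should expect it to stay near 1.0 and leave our number essentially unchanged.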